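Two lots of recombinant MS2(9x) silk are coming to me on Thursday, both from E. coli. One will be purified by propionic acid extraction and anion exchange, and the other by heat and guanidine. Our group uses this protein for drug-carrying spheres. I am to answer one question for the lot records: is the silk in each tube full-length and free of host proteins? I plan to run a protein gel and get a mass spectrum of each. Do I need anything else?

The two routes give me a moment's pause. Stocks made these ways can look identical on gels and mass spectra, yet the acid stock can form spheres that are about twice as negative and take up considerably more doxorubicin. If I were choosing a lot for drug loading, I would have to check for nucleic acid and measure uptake into finished spheres.

But the records ask only about chain length and host proteins. Sphere charge and loading have no bearing on either, so making spheres could not change my answer.

I will remove any remaining guanidine, since it precipitates with SDS, and run equal amounts of both lots beside a size marker. A heavily loaded lane of each will help reveal faint host bands or shortened chains. Then I will desalt an aliquot of each and compare its measured mass with the mass calculated for the construct, which is a firmer test of length than gel migration.

The gel and the spectrum are enough, and I will book both for Thursday.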